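Can a protein be detected after an enzyme has been used to demolish it? Collagen IV can. When the thin sheets that support tissues are dissolved with collagenase and trypsin, it remains among the strongest signals in mass spectrometry, probably because its end domains resist collagenase. Detection may need only a durable portion of an abundant target.

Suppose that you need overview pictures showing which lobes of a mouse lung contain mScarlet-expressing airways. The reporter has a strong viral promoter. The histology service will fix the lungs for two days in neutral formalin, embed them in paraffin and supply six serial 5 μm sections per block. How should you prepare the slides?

This target is also abundant and also damaged on its way to the instrument, so enough may remain to read. Whatever mScarlet escapes processing serves as the surviving collagen peptides do. Overlook it, and you may spend two days staining for pictures available in an hour.

Strongly expressed mScarlet and TagGFP2 can remain directly visible in such sections, although results vary with laboratory, reporter and tissue.

1. Include known positive and reporter-negative lungs, and reserve adjacent sections.
2. Warm at about 60°C until the wax just melts, then give two 3-minute xylene changes.
3. Pass through 95% ethanol, 75% ethanol and water, for 3 minutes each.
4. Mount in aqueous antifade with DAPI, without retrieval, and image promptly by widefield at matched exposures.
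5. Immunostain the positive's adjacent section to check agreement, and likewise any sample with weak, absent or ambiguous signal.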